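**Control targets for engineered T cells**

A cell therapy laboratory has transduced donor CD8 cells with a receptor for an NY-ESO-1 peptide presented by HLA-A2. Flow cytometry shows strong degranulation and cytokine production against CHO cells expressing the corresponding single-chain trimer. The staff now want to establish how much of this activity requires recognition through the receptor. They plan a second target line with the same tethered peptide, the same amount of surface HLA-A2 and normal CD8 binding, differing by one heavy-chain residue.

A hastily chosen control could make ordinary antigen recognition look like receptor-independent activity. The familiar candidate, K66A, disrupts many A2-restricted receptors, yet its effect depends on the peptide and receptor, and a partly damaged ligand can still trigger a sensitive T cell. It may also lower the amount of trimer at the surface, possibly by weakening peptide binding. Tethering the peptide is no guarantee against this.

The preferred starting point is V152E, a valine-to-glutamate change at position 152 of the mature heavy chain. It can silence receptors that tolerate other helix substitutions, while preserving display and CD8 function.

Begin by introducing V152E into the NY-ESO-1 trimer itself, since a trimer that never stimulated cannot show loss of recognition. Where resources permit, prepare other helix mutants in parallel. Express each transiently, coculture with the engineered cells for about three hours, and measure CD107a, IFN-γ and TNF. A candidate passes only when every readout equals that obtained with untransfected targets.

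Next, derive stable clones whose HLA-A2 staining is high and equal to wild type, and confirm that they remain silent. Any staining with a TCR-like antibody needs an irrelevant-peptide trimer beside it to expose cross-reaction at high density.

Finally, test CD8 function by placing the mutation in a nonstimulatory trimer and coexpressing it with a small amount of wild-type agonist. It should boost the response, an effect called coagonism. The CD8-binding knockout D227K/T228A is no substitute, because its apparent silence ends when neighbouring nonstimulatory HLA-A2 provides CD8 binding.

The evidence for V152E is narrow, so these checks are needed for every new receptor, and transfer to other alleles cannot be assumed. Absent activation does not prove absent binding, and the substitution may shift the peptide in its groove. Coagonism also means that the mutant is not inert on cells that carry agonist.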